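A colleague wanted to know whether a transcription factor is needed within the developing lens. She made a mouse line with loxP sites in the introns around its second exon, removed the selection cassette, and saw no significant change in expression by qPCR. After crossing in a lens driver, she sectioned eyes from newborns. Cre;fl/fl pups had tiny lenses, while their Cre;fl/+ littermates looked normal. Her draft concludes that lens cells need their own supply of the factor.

Examine protein and lens anatomy in fl/fl animals without Cre before keeping that conclusion. Her mutants carry two engineered alleles in every cell, whereas her controls retain a wild-type copy. If the insertions disable the gene, she would get the same sections with Cre contributing nothing. Intronic sites can disturb expression even after cassette removal, and a short qPCR product does not establish that protein is made.

She should compare stage-matched wild-type, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl embryos. Before the lens deteriorates, she should detect transcript and protein on adjacent sections, using an antibody that distinguishes paralogs. She should also check that Cre-free heterozygote intercrosses yield about a quarter homozygotes, and look for known null defects outside the eye.

Normal protein and lenses without Cre would support a requirement in the recombined lineage, which a reporter can map. With a partial defect, she should report the impaired background and credit Cre only with the extra damage. Equally tiny lenses would indicate a constitutive hypomorph: the gene matters for the lens, but where it acts remains unknown.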